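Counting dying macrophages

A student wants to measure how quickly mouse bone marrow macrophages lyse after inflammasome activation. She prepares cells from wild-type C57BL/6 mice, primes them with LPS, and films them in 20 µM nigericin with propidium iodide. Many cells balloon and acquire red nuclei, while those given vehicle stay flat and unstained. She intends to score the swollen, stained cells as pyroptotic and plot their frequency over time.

Her approach is sound. Nigericin can mislead when macrophages lack functional gasdermin D, because they may swell, probably osmotically, while apoptotic caspases are active. Shape is then better judged with 5 mM ATP, alongside whether caspase-3/7 signal precedes dye entry, since pyroptotic cells also produce that signal. Reports of this distortion are mixed, so anyone using deficient cells should compare both triggers.

These macrophages, however, are wild-type, and their swelling reflects the expected pyroptosis. She should keep nigericin, divide the swollen, stained count by the total cell count in each frame, and plot it beside the vehicle control.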